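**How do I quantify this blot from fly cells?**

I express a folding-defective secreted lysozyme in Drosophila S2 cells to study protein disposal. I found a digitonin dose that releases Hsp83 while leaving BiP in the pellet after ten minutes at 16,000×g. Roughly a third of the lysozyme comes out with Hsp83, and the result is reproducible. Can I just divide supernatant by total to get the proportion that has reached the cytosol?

**Best answer**

That ratio would count lysozyme sealed inside transport vesicles as cytosolic. Those vesicles stay afloat at your speed, and BiP says little about them because it mainly resides in the ER. Your one third is only a ceiling on the free protein you extracted.

Keep the pellet and a little extract, then ultracentrifuge the rest at 100,000×g for 30 minutes at 4°C. Probe every fraction for lysozyme, Hsp83, BiP and a vesicle marker, such as the fly counterpart of ERGIC-53. Of the three markers, only Hsp83 should remain soluble.

Next, ask whether an antibody can reach the lysozyme. Immunodeplete each supernatant without detergent, running an irrelevant antibody alongside. Free protein should be removed while enclosed protein stays behind. A parallel sample with Triton X-100 confirms that the antibody works.

After matching cell equivalents, your number is the high-speed supernatant divided by that supernatant plus both pellets. It leaves out cytosolic aggregates.

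Evidence on the size of this error is limited and qualitative, so compare your two supernatants to find out how much it matters for lysozyme.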